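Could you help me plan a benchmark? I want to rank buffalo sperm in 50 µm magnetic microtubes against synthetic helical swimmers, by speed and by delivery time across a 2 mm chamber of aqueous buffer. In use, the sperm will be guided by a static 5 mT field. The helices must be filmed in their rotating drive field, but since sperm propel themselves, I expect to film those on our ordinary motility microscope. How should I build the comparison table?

Most people would take the speed from the motility microscope and divide it into 2 mm, assuming that the magnet only sets direction. That could misrank your swimmers. Bull sperm in 20 µm caps move along their paths about 1.6 times as fast in a static 5–10 mT field, so their unsteered speed is roughly 40% too low. Buffalo cells in tubes may gain more, less or nothing. If the effect depends on limiting the head's sideways motion, a tube that already confines it might leave less to gain.

1. Set up the actual delivery chamber, buffer and magnet. Hold temperature constant and confirm 5 mT at the sample.

2. Follow about ten sperm-driven tubes, each with the field off, on and off again. The final recording helps separate a field response from fatigue.

3. In each condition, capture three seconds at 500 frames per second. Smooth positions over about 0.1 seconds, then divide path length by elapsed time.

4. Get beat frequency from flagellar curvature, and divide path speed by it to obtain distance per beat. Compare these separately. Capped bull sperm go farther per beat with no detectable frequency change, so a steady rhythm cannot rule out a gain.

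5. Calculate each swimmer's ratio of field-on to field-off path speed. A draft can carry 1.6 times the field-free value, marked as provisional, but remove that factor if your ratios stay near one.

6. Measure straight-line progress in every condition too. Estimate delivery time as 2 mm divided by the field-on rate of advance toward the target, since extra speed need not bring a straighter route.

7. Analyze the helices with the same definitions, in the same chamber and buffer, under their own drive field.

List the field, path speed and delivery time for each design, with the spread among swimmers, and rank the buffalo microtubes on their measured performance at 5 mT.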